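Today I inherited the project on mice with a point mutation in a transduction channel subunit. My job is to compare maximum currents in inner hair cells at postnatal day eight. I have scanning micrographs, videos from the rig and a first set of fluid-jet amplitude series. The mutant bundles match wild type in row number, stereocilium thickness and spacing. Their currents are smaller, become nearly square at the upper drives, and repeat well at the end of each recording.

Before accepting a low maximum, I should ask whether the stimulus reaches the whole bundle. I would doubt it if there were surplus rows or fat, tightly packed stereocilia. Those bundles can resist the jet and then come apart under stronger drive, with some channels never recruited. In that case I would hold the amplitude down and see whether an excitatory step between matching bursts enlarged the second response.

But these micrographs show normal architecture. The squared responses and their repeatability also fit a bundle that saturates without injury. I'll carry on with the ordinary sinusoid.

For the remaining cells, I'll use the same cochlear region, solutions and holding potential as in the existing files. I'll place the jet at a consistent distance and angle, and ask someone to code the genotypes. After breaking in, I'll note the leak and series resistance and record a small reference response.

Next I'll work upward in amplitude, pausing for several seconds between bursts and keeping an eye on the bundle. When neighboring drives give the same current, with flat portions in both directions, I'll stop. I'll finish with the reference stimulus again. If a cell has suffered lasting current loss or visible damage, I'll drop the sweeps from that point onward.

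For analysis, I'll measure from the level where the channels are closed to the saturated inward level and average across cycles. That gives me one maximum per cell. Any cell lost before saturation provides only a lower bound, and I'll mark it that way. I'll plot the cells by animal and compare genotypes with that grouping taken into account.

If the mutant values remain lower with comparable recording quality, I'll write that the mutation reduces the maximum transduction current under these conditions. The existing amplitude series can go straight into that analysis.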